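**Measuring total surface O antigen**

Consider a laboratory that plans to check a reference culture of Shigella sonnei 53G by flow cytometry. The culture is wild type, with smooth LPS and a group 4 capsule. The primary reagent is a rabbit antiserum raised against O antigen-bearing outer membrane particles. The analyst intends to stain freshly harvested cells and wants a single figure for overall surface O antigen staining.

Ordinary live staining suits this task. The S. sonnei strain that needs different handling is the deep-rough ΔgalU mutant, which makes Phase I capsule but has no O antigen attached to its LPS. That mutant binds Phase I antiserum poorly and erratically unless it is fixed in formalin before washing. The reference culture, however, has smooth LPS, and such cells stain well with this antiserum while alive.

Collect the cells in exponential growth, wash them, and incubate them with the antiserum at its working dilution for one hour in the cold. After a wash in PBS containing 1% BSA, apply fluorescent secondary antibody for one hour on ice. Wash again and post-fix for 20 minutes on ice in 4% formalin in PBS. The result is the sample's mean fluorescence less that of cells given secondary antibody alone.

This signal does not separate capsule from LPS-linked O antigen, and an overall figure requires no such separation. The analyst should stain live as planned and report total surface O antigen staining.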